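Can an assay be reproducible and still miss what it seeks? Consider a helicase, an enzyme that unzips DNA, challenged with a protein fixed in its path. Fixing the protein on first can suppress unzipping, probably because the enzyme has trouble boarding, even though it could travel past once aboard.

Or consider checking a bacterially made protein for immune stimulants with cells that detect only endotoxin. The sample can pass while other contaminants, probably lipoproteins, remain active. Each assay has an unstated entry requirement: successful boarding, or use of one receptor.

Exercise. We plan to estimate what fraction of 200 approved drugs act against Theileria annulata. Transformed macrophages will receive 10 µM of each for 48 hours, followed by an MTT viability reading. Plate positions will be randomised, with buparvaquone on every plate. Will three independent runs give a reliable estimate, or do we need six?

Solution. A positive here needs a second event after the one of interest, and repetition cannot recover cases in which that event never comes. Like the enzyme that must also board, or the contaminant that must use one receptor, a drug must also inhibit the macrophage. Six runs would omit the same host-sparing drugs as three, while still counting simple host poisons.

A compound can match buparvaquone's reduction of parasite load, or nearly so, with host proliferation intact for days. How often is unknown, so no correction factor is available. Spend three runs on imaging all 200 drugs instead, with vehicle and 50 ng/mL buparvaquone. Using DAPI and H3K18me1, count parasite nuclei in at least 50 cells per condition. Base the fraction on counts three standard deviations below vehicle, and test hits that also deplete host cells for toxicity in uninfected cells.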